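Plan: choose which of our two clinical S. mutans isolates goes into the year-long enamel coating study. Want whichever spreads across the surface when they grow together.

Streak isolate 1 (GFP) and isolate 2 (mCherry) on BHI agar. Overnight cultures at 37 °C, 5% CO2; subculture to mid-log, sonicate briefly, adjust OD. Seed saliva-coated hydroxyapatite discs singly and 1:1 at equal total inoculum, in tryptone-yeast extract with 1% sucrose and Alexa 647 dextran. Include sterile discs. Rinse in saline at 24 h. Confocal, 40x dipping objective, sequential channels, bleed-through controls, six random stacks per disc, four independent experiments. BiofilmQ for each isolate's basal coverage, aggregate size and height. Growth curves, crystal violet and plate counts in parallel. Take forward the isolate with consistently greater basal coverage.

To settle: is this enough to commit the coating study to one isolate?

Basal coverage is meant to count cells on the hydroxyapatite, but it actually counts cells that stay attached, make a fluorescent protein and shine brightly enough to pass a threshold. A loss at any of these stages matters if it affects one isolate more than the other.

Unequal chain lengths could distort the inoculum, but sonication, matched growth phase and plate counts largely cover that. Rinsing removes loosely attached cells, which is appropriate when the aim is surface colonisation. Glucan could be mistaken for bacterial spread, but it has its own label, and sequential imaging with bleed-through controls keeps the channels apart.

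That leaves the labels. Each isolate carries a different construct, so could the construct change how it grows on the disc? Principle only makes that possible. It has been found experimentally in sucrose-grown S. mutans that an isolate can form a lawn with GFP yet clump with an mCherry construct. If isolate 2 does this, you could reject the better spreader.

The effect depends on the pairing of isolate and construct, since another isolate can look the same in either colour. The evidence is thin, and neither the frequency nor the cause is known. Labels already checked by imaging in these isolates and this medium would be fine, but validation in another strain does not transfer, and normal growth or biomass does not establish normal architecture.

Before committing, build each isolate in both colours. Grow the four strains singly beside both unlabelled parents in three independent experiments, taking six stacks per disc with a common, spectrally separate counterstain, which also reveals cells too dim to count. Run the competition with a green and red pair whose coverage, aggregate size and height match their parents.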